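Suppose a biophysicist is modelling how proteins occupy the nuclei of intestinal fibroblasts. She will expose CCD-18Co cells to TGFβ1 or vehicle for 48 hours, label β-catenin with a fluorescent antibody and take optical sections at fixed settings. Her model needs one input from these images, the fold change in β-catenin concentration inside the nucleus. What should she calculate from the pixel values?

With linear staining and detection, mean nuclear brightness is N = kC + B, where C is concentration, k is a shared constant and B is secondary-only background. Subtracting B and dividing treated by vehicle cancels k.

Trouble arises only if C is read as Wnt activation, since TGFβ raises β-catenin throughout these cells without activating canonical transcription. Labs disagree on that response, so an activation claim would need her own nuclear:cytoplasmic ratio and AXIN2 check. Her model needs just C, however. She should use nuclear intensity:

fold change = (N treated − B) / (N vehicle − B).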